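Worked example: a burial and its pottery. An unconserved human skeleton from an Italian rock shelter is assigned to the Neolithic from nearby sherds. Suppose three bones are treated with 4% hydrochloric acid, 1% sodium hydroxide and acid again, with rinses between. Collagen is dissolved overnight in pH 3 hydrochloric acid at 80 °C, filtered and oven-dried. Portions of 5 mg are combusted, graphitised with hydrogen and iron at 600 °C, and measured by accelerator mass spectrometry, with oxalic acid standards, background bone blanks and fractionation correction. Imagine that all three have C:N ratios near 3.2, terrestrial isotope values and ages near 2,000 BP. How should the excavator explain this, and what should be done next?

The C:N ratio of about 3.2 is the first thing to notice. It is what well-preserved collagen should give, within the accepted range of roughly 2.9 to 3.6, and all three bones share it. The skeleton has had no conservation treatment, and the acid and alkali washes remove carbonates and humic material. The terrestrial isotope values argue against a marine reservoir effect, which would in any case make the bones appear too old.

Could the laboratory have added enough young carbon to disguise a Neolithic skeleton? A bone of 6,000 BP retains about 47% of the modern radiocarbon level, whereas one of 2,000 BP retains about 78%. To bridge that gap, roughly 60% of the measured carbon would have to be modern contamination. A 5 mg collagen portion holds about 2 mg of carbon, so this means contamination on the milligram scale, while routine processing adds micrograms. Anything so large would be glaring in the background bone blanks, and the oxalic acid standards and fractionation correction cover instrumental bias. Laboratory error is not a credible explanation for a gap of several thousand years.

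The excavator should accept that this person died about two thousand years ago, broadly in the late Republican or early Imperial Roman period. The sherds may well be Neolithic, but lying nearby did not make them contemporary with the body. Rock shelters were reused repeatedly, and a grave dug into older deposits readily puts old pottery beside a later skeleton.

The next steps are to calibrate the dates, combining them if they agree statistically and the bones belong to one individual, and to re-examine the sections, plans and photographs for a grave cut or disturbed fill. The burial should be recorded as a Roman-period interment, with the sherds treated as probably residual from earlier use of the shelter.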